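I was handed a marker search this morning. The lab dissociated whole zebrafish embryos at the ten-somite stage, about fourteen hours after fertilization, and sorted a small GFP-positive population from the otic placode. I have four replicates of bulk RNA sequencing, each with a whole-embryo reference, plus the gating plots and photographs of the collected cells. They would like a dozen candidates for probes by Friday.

I should rank by enrichment, review the stress genes, and choose from the top in the ordinary way.

The time to distrust that ordering is when rare cells come from whole larvae with differentiated digestive organs. A few pancreatic cells can then slip through the gate and pass a visual check. Their enzyme transcripts are so plentiful and so exclusive that they can push real markers far down the table. But these embryos were collected at ten somites. They have no differentiated exocrine pancreas, and digestive enzyme production is still well over a day away. I have no reason to request gut removal or an enzyme qPCR pilot.

Here is what I will do.

First, I'll check library quality, confirm that replicates group together, and look over the gates for the usual exclusion of debris, dead cells and doublets.

Second, I'll filter out genes with very low counts, normalize, and compare sorted cells with their matched references. I'll keep enriched genes at a false discovery rate below 0.05 and order them by shrunken fold change, so that noisy low counts don't take the lead.

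Third, I'll mark immediate-early and heat-shock genes, since dissociation can induce them. They get lower priority, although I'll look up their expression patterns before dropping any.

Fourth, I'll confirm that established otic genes such as pax2a are enriched. That gene is also expressed elsewhere in the embryo, so it needn't come first.

Fifth, I'll take the twelve strongest new candidates that are consistent across replicates and expressed well enough to detect with a probe.

Finally, I'll recommend whole-mount in situ hybridization at the same stage, as I would for any proposed marker, to see whether staining is confined to the placode. The existing data are enough to produce Friday's list.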